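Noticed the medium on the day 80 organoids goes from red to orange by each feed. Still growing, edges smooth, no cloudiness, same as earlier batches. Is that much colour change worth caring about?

No, red to orange by feeding time is normal for day 80 organoids. There's a lot of tissue in the dish by now, and the lactate it produces lowers the pH enough to shift the phenol red. With continued growth, smooth edges, clear medium and the same pattern as earlier batches, I'd keep your current schedule.

It would only be worth acting if the pattern changed:

- If the medium starts reaching yellow before a feed, or turns orange within a day, the organoids have probably outgrown the volume. Add about half as much medium again, split them between more wells or feed a day earlier.
- If one well turns yellow overnight, especially with cloudiness, check it under the microscope for contamination and keep it away from the others.
- If every culture in the incubator shifts at once, check the CO2.

Judge the colour straight out of the incubator, since medium turns pinker as it loses CO2 on the bench. As they get bigger, a little extra medium before a weekend is an easy way to cover the longest gap between feeds.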